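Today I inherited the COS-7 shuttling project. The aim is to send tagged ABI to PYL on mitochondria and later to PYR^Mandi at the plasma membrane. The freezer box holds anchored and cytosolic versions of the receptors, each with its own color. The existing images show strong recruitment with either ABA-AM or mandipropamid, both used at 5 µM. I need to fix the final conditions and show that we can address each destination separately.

I should drop ABA-AM to about 200 nM and verify that dose against both receptors. At 5 µM it can weakly engage PYR^Mandi despite PYL competing, so my mitochondrial condition could include membrane recruitment. Residual affinity in the engineered pocket is the likely, unproven explanation. Mandipropamid shouldn't detectably engage PYL.

I'll start with the cytosolic constructs, testing both drugs high and then titrating ABA-AM. For raster spectral correlation, I need all three intensities within threefold. Each pair gets max(Gij/Gi, Gij/Gj), its cross-correlation amplitude over either autocorrelation amplitude. I'll keep weak signals that fit a diffusion model sensibly and zero those too noisy to converge. Same-day unlinked fluorophores supply the background to subtract, and tandem fusions set the scale.

I expect leakage under roughly a tenth at the lower dose, but support is thin enough that I must check with the anchored constructs too. I'll record ABI colocalization at both sites before treatment and after each addition: 200 nM ABA-AM for ten minutes, 20 µM PANMe to release it, and finally 200 nM mandipropamid.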